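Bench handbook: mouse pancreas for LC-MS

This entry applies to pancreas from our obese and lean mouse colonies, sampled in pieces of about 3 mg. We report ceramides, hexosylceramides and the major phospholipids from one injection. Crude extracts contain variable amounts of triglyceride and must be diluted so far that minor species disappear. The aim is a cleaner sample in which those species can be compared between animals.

1. Spike the tissue with class-matched standards, including deuterated ceramide, before extracting and drying the lipids. Phospholipid standards cannot track ceramide losses.
2. Make up 1.00 mL of water to 50.0 mL with anhydrous methanol. This is the critical step. Water at 2% clears most triglycerides and cholesteryl esters, at the price of about a quarter of the ceramide signal that dry methanol gives. Never substitute 95% methanol, which sacrifices over half, even though phospholipids and hexosylceramides look fine.
3. Add 1 mL of this mixture and 2 mL of hexane to each extract. Other ratios change recovery.
4. Vortex for three 30-second bursts and spin for five minutes to equilibrate and separate the layers.
5. Lift off and save the hexane, since it holds some ceramide. Do not wash again, as that should remove more.
6. Evaporate the methanol under nitrogen at 30°C and redissolve at a higher concentration than the crude extract allowed. This can outweigh the loss.
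7. Assay both layers of an obese-mouse pool before the first batch, because very fatty tissue may partition differently.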